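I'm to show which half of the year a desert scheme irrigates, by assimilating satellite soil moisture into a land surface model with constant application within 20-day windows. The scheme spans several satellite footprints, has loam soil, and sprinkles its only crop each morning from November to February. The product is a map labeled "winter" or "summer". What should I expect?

Most people would worry about surrounding desert diluting the signal, but the scheme fills whole footprints.

I am, though, imposing a schedule that the farmers don't follow, and a fit pushes such errors into whatever it can vary. Neutron scattering fits can overstate the area between oil and water that way, probably by omitting a surfactant layer. Here, pulses can keep modeled soil wetter than steady watering, and with 0.01 cm³/cm³ worth 20% or more of irrigation, totals might run high by half. Reports are mixed, so anyone quoting volumes should check.

To mislead me, however, the error would have to move water between seasons. It enlarges the amounts in watered months, and an exaggerated winter is still winter. I expect "winter", and I'll run the constant-rate retrieval as planned.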